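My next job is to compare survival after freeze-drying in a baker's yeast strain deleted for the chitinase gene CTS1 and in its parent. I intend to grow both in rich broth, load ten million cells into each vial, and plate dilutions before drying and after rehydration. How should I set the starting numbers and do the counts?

I should count cell bodies per particle under the microscope before filling any vials, scoring a few hundred particles of each strain. Chitinase helps release daughters from mothers, and an attached group makes only one colony. With a mean of m cells per particle, plating would put my starting number about m-fold too low. A group would also score as a survivor if just one member lived.

The case I know is Candida albicans cht3Δ/Δ, which clusters in YPD broth at 30°C and 37°C yet shows no evident defect on Winge agar at 30°C. For that mutant, the first thing to try is 24 hours on those plates, a 14-hour restreak, and collection, washing and resuspension in PBS.

That may not transfer to baker's yeast. If my strain clusters, I will test the preparation on mutant and parent, scoring blind against identically washed broth cultures. If the strains then match, I will compare survival by plating. If not, I will set the loading from particles multiplied by each strain's m, and report survival only per colony-forming particle.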